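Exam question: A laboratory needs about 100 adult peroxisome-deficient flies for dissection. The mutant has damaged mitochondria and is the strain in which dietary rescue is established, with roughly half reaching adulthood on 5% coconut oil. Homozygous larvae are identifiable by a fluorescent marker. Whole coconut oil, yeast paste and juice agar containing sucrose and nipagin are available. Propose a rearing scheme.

Model answer: Collecting the wrong genotype would be the common concern, but the marker settles that.

The animals will be supplemented on a base that stresses their weakest system. In such circumstances a supplement with some toxicity of its own can lose its benefit. This probably explains why nipagin, which can harm mitochondria, masks rescue by synthetic triacylglycerols, and such fats should be tried with and without it in mutants and healthy flies.

That problem, however, concerns a purified substitute. This laboratory will feed whole coconut oil, which rescues this very mutant with nipagin present, and it is drawing no conclusion about any ingredient.

The ordinary method is therefore right. Mix the oil into the paste at 5%, and set up about ten plates of 25 homozygous first instars, which leaves a margin over the 100 adults needed. Use the standard agar, nipagin included.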